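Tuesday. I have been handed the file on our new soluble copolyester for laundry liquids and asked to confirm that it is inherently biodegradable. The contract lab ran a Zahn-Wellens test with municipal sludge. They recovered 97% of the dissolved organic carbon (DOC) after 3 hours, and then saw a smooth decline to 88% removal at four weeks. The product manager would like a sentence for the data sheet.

Where did that carbon go? Fragments could have sorbed long after the 3-hour check, so I can only claim removal. Biodegradation may be much lower.

I need oxygen uptake and DOC from the same sealed bottles over 28 days, with CO₂ traps and 100–500 mg/L sludge solids, at 2.5–4 mg per mg test carbon. I'll calculate 100 × (test oxygen uptake − blank uptake)/theoretical oxygen demand. Biomass growth explains a modest gap. If oxygen lands below 60% and far under DOC removal, I'll suspect sorption and withhold the claim.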